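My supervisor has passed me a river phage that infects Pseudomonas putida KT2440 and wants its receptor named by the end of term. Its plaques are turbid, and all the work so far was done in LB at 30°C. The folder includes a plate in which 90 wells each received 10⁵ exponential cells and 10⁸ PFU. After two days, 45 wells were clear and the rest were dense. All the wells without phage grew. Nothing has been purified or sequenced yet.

If I rushed, I might report the 45 dense wells as 45 independent receptor mutants. Some could be siblings, and some might still bind phage.

Turbid plaques in a pseudomonad also make me think of media in which receptor is scarce, so that sensitive cells outlast the phage and hide the mutants. That would give growth across the plate. Half of these wells stayed clear, so the phage eliminates the parent in LB, and I will carry on in LB.

The mutant frequency is −ln(45/90)/10⁵, or about 7 × 10⁻⁶. Having 45 clear wells is comfortably within the useful range of 20–80, so the inoculum can stay too.

I will repeat the plate from separate starter colonies, streak survivors three times, confirm resistance and sequence them with the parent. Then I will measure free phage after ten minutes at a multiplicity of 0.01, expecting receptor mutants to leave nearly all unbound. Complementation should recover binding and plaques. Labs disagree about how much medium matters, so I will check parental killing alongside each retest.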